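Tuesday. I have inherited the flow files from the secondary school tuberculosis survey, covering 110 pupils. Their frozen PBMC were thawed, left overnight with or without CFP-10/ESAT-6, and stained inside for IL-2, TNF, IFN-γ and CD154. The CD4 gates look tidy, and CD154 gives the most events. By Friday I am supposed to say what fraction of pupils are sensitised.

These events arise from antigen recognition plus non-specific activation, which can be plentiful for CD154 overnight. Subtraction leaves noise and anything stimulation adds non-specifically, so CD154 alone could badly inflate my fraction.

I'll count cells with any of the three cytokines instead. For each pupil, I'll compare wells by one-sided Fisher's exact test on counts, then apply Benjamini–Hochberg. I need both an adjusted p ≤ 0.01 and at least threefold background.

Reports on CD154 conflict, so I should also see which readout separates pupils by interferon-gamma release assay status.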